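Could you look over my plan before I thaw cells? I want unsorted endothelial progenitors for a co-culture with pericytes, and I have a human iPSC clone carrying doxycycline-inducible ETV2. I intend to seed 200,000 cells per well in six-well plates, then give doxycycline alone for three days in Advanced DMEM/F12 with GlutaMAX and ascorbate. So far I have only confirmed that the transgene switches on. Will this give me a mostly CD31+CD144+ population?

Probably not, so change both medium and density. Advanced DMEM/F12 contains insulin, which lowers purity, and you should expect only about a third of cells to convert in it. Seed about 2 million cells per well on Matrigel in mTeSR with 10 µM Y-27632. The next day, when they are nearly confluent, rinse and switch to plain DMEM/F12 with 1 µg/mL doxycycline, without insulin, serum or growth factors. Feed daily and harvest at 72 hours. Expect over 95% double-positive cells, but fewer than you plated. Clones may differ, so confirm yours by flow cytometry.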